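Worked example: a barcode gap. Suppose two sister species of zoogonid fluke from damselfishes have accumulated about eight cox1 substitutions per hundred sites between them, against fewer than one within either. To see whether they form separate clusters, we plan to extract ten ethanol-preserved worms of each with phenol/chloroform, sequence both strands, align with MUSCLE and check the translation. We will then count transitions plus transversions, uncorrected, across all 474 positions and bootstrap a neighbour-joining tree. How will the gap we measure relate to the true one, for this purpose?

What I am counting is the sites at which two sequences differ today, so any site that has changed twice contributes at most one difference. Could that hide much of the gap? Eight substitutions per hundred sites means about 38 events across 474 positions. With equal rates everywhere, I would observe about 7.6% difference. In cox1, most changes fall at the 158 third positions and favour transitions, so repeat hits will be somewhat commoner, and my rough estimate is 6.5 to 7.5%, or 31 to 36 differences. Within species, I expect fewer than about five differences, with almost none hidden. Saturation would have to erase most of the between-species changes to close that gap, and this divergence is far too shallow.

I also wonder about base composition, since fluke mitochondrial genes are T-rich and lineages with similar biases can be drawn together in a tree. A shared bias merely adds a little to the repeat hits. These sisters differ at too few sites to have very different compositions, and any shift between them would itself appear as differences separating them. That problem belongs to much deeper comparisons.

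Could something else create the split? Reading both strands makes base-calling errors negligible beside thirty differences, and the translation check, using the flatworm mitochondrial code, would expose misaligned frames and many nuclear pseudogenes. If the worms were really one population with under 1% variation, I would see a single shallow cluster, because uncorrected counting cannot inflate a few differences into dozens.

The measured gap will therefore be slightly smaller than the true one, and entirely adequate for this purpose. I expect roughly 7% between species against under 1% within them, give or take about a percentage point on the larger figure for a fragment this short. The neighbour-joining tree should show two separate clusters with bootstrap support near 100%, and a distance correction would not change that conclusion.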